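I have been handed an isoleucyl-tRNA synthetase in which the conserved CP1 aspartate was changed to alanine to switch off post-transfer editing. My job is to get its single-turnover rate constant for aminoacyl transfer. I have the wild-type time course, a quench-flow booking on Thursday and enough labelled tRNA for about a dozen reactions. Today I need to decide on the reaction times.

I shouldn't copy the wild-type schedule. This substitution can slow synthesis severalfold despite lying far from the synthetic site, so my curve might stop short. Unchanged transfer in the *E. coli* mutant guarantees nothing for mine.

I'll guess threefold slower if mine is a eukaryote-like bacterial enzyme, and otherwise allow for unchanged to fivefold slower. The evidence is thin, so I'll first quench at three and forty wild-type half-lives. The background-corrected product ratio, early over late, is f, giving k = −ln(1 − f)/t for the early time t. Then I'll sample at 0.25, 0.5, 1, 2 and 4 times 0.693/k.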